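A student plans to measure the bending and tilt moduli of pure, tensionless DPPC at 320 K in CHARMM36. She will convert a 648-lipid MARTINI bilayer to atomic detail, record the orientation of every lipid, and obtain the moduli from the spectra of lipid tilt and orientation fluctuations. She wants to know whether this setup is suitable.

**When can a box inherited from MARTINI be too small?**

It can fall short when moduli come from interleaflet correlations. Those fits stop below the leaflet decoupling wavevector, which is about 25% lower for DPPC in CHARMM36.

**Does that limit affect her?**

No. She is using tilt-spectrum analysis, which is not confined to that range and can work with about 650 lipids.

**How should she proceed?**

She should equilibrate the converted bilayer, fit the spectra and estimate errors from time blocks as usual, keeping her 648 lipids.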